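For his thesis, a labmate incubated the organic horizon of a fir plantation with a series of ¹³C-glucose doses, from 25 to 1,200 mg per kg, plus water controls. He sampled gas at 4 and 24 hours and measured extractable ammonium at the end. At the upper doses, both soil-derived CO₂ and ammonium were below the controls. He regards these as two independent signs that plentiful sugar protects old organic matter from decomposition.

Neither observation establishes protection. Ammonium can dwindle despite faster production because growing cells absorb it. Those cells can also substitute sugar for native carbon in respiration while extracting nitrogen from organic matter. Gross nitrogen release may rise severalfold, especially at high doses.

He should repeat the series with ¹⁵N pool dilution, in which newly produced ammonium dilutes a tracer. Every gas jar gets three moisture-matched companions, treated identically and mixed with about 3 mg N per kg of 99 atom% ¹⁵NH₄Cl. These undergo 1 M KCl extraction at 0, 4 and 24 hours, followed by MgO diffusion onto acid traps and isotope analysis.

Writing M for ammonium-N per kg, E for its atom% excess and t for time, production is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). A stable pool requires (M/t) × ln(E₀/Eₜ). Since ammonium already falls, he should try the largest dose first and shorten the interval if necessary.

The thesis should plot both control-subtracted fluxes against dose. Wherever production rises as native respiration falls, "decoupling" must replace "protection". Faster decomposition would remain tentative, as the evidence is narrow and microbial turnover also yields ammonium.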